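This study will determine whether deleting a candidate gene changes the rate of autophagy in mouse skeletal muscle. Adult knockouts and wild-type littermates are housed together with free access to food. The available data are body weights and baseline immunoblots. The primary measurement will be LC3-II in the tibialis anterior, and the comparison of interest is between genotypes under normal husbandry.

Because LC3-II abundance reflects both formation and removal, flux will be estimated from accumulation under colchicine.

1. A pilot will determine the design. Fed wild types will receive 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, with muscle collected at 48 hours. This usually elevates LC3-II, but experience varies between laboratories for unknown reasons, so a clear local response is required. Pilot variance will set group sizes, as five mice per group suits only large effects.

2. Each genotype will have fed vehicle and fed colchicine groups. Matching groups fasted during treatment will be added if the pilot shows no accumulation or the aims extend to induced flux. Dose escalation is excluded because 0.6 mg/kg can be fatal.

3. Fasting will require explicit approval, free access to water and close monitoring. A 48-hour fast can remove about a fifth of body weight and reach humane endpoints, so we will pilot the shortest fast that supports accumulation. The combination has been used in males aged four to five months, and frailer animals may not tolerate it.

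4. Genotypes will share blots, with about 100 µg of protein per lane and LC3-II normalized to a loading control.

5. Flux will equal the colchicine mean minus the vehicle mean for each genotype and diet. The genotype-by-colchicine interaction will be tested within each diet.

6. Treated wild types will serve as the positive control. Without accumulation in fed wild types, basal flux will be reported as unresolved and may be examined in myotubes given 200 nM bafilomycin A1 for 3.5 hours. Differences under fasting will support conclusions about induced flux only.

7. Vesicle counts by electron microscopy will corroborate any difference, and LC3 mRNA will be measured to check transcription. We will not depend on p62 alone, which can increase in fasted muscle.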